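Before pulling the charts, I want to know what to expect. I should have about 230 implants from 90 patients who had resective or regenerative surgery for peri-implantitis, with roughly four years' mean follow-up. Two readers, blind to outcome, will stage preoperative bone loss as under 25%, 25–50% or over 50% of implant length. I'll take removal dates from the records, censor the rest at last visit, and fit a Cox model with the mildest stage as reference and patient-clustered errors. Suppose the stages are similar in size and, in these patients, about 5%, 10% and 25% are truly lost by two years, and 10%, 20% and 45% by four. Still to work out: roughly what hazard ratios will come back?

I start with what the bone around each implant experiences. Surgery reduces the biofilm, but plaque returns, and every bite loads whatever support remains. A severely affected implant has less bone to spare and a surface that is harder to clean, and both disadvantages persist.

Could those implants fail early while the milder ones catch up, making a single hazard ratio misleading? I can check by converting the losses to cumulative hazards, using minus the natural log of survival. The first two years give 0.051, 0.105 and 0.288, so the ratios are 2.1 and 5.6. Among survivors, the next two years add 0.054, 0.118 and 0.310, giving 2.2 and 5.7. The ratios would have to drift substantially to matter, and they barely move.

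I also wonder whether an implant is still in the state the chart implies. It could sit in failing bone for months before removal, or be removed elsewhere. Delays of a few months would shift few events over four years, and removals missed equally across stages would largely cancel. Halving the top ratio would take something like missing half the severe losses and none of the mild ones, which nothing here suggests.

With about 77 implants per stage, I expect roughly 8, 15 and 35 losses, perhaps slightly fewer with uneven follow-up. The small reference count will limit precision, and clustering will probably widen the intervals.

So I expect hazard ratios of about 2.1 for 25–50% bone loss and about 5.7 for over 50%. Rough 95% intervals would be 0.9–5 and 2.6–12 before allowing for clustering. The severe stage should stand out clearly, while the middle stage may miss significance despite a real doubling of hazard.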